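Can preparing a treatment take something else away? Worm geneticists add auxin to agar to destroy a tagged protein. At high doses from ethanol stocks, the worms' bacterial food grows poorly, though whether solvent or acid is responsible is unknown. Underfeeding can then resemble protein loss. Any preparation that also alters supplies can produce such a false attribution.

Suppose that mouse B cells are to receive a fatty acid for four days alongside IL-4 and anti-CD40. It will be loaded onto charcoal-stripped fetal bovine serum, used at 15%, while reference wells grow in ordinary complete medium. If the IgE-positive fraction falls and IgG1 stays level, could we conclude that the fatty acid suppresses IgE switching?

Again, the means of delivery changes what the cells are supplied with, and a shortage can pose as inhibition. The fatty acid corresponds to auxin, and the stripped serum to the thin lawn. Extra food would be the wrong remedy here, however, because charcoal also removes steroid hormones. An inert fatty acid might thus appear suppressive.

Glucocorticoids in serum support IgE switching in these cells. Just two six-hour serum-free periods lower IgE with IgG1 nearly intact, and about 100 ng/mL corticosterone during those periods restores it. Stripping plausibly causes a similar loss, but this is untested. Before concluding anything, compare ordinary serum, stripped serum, and stripped serum with a corticosterone series including 100 ng/mL, all without the fatty acid. Then test fatty acid against vehicle in whichever stripped medium reproduces ordinary IgE levels.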